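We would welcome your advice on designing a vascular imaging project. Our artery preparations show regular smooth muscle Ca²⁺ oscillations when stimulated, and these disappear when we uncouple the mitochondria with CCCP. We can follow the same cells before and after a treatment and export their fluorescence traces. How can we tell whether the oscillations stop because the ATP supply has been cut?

Most people would reach for oligomycin, reasoning that if it also inhibits, ATP must be the link. However, a blocked synthase keeps the electron carriers reduced and promotes reactive oxygen species (ROS). These can shut down IP₃ receptor-dependent oscillations, so the control may inhibit by a route of its own. The antioxidant comparison and ROS measurements below matter most.

1. Set up vehicle, CCCP (1 µM) and oligomycin (1 µM for 20 minutes), and duplicate all three with the mitochondrial antioxidant MitoTEMPO (10 µM). Image every vessel before and after dosing.
2. Monitor superoxide and total ROS under those conditions, since the increase can escape a superoxide dye. Include pyocyanin as a positive control and N-acetylcysteine as a negative one.
3. Estimate each F/F₀ trace's baseline by asymmetric least squares and divide it out. Extract spike amplitude, frequency and the underlying plateau. If the plateau holds, reduced influx is unlikely.
4. Score inhibition as 1 − after/before, with one value per animal per condition. Test the difference that MitoTEMPO makes directly, using Welch's test for independent groups.
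5. Use TMRE to verify that CCCP dissipates mitochondrial potential and oligomycin does not.
6. Where possible, photorelease caged IP₃. A response spared by oligomycin but lost on adding CCCP points to different mechanisms.

When MitoTEMPO preserves oscillations only under oligomycin, ROS are contributing and mitochondrial ATP synthesis appears dispensable. CCCP then probably acts by depolarization, perhaps preventing Ca²⁺ uptake beside the receptors. When it protects against both drugs, consider ROS as a common cause. When inhibition lingers, make sure the ROS rise was blocked and quantify ATP. If oligomycin has no effect, add CCCP on top to test for ATP consumption by the reversed synthase.

The evidence is modest, varies among groups and does not exclude a role for ATP. Measure the rescue yourselves, particularly in warm, pressurized vessels.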